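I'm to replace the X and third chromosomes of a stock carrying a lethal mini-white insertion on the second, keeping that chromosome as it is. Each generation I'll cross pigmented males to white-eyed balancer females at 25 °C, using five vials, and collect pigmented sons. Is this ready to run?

Lethality would be the usual worry, but only one parent supplies the insertion, so no homozygotes arise. More interesting is that I'm following a colour in place of the allele. That fails when a marker has two sources that can come apart, because selection may keep the wrong one. Backcrossing jeb[k05644] through females does this: the allele gives orange eyes, a second insertion gives red, and both are homozygous lethal. In such a cross I'd isolate and genotype every shade.

But separating insertions on one chromosome takes crossing over, which male Drosophila lack. My chromosome passes only from father to son, so whatever it carries stays together. I'll collect pigmented sons, follow the balancers and establish the stock as planned.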